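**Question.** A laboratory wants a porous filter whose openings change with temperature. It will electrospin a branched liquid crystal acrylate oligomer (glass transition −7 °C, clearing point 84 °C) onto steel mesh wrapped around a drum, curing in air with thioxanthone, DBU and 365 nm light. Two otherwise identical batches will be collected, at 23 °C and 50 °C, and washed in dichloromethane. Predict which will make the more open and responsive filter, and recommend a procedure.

**Model answer.** The product is a fine structure laid down as a fluid and made permanent by reaction. The distortion such a structure suffers depends roughly on its rate of flow multiplied by the time it takes to set. Heating raises the first and cuts the second, so a runnier material can end up less distorted.

In the filter, flow seals pores by fusing fibers, and relaxation erases the mesogen alignment that drives the thermal response. Crosslinking arrests both. The intuitive prediction, that 23 °C preserves the pores, assumes that the batches gel equally soon. Acting on it could yield a partly sealed, unresponsive sheet and the false impression that the material is unsuited to filtration.

Which factor dominates has to be learned by experiment. For these soft oligomers cured in air, a collector near 50 °C can improve both fiber definition and alignment, probably because warmth speeds network growth and weakens oxygen inhibition. The warm batch is therefore the likelier winner, although the support is qualitative and gives no figure for permeability.

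The laboratory should start with the mesh surface near 50 °C under an infrared lamp, the chamber near 26 °C and the UV at 0.4 W/cm². After washing, it should compare the batches for open pores by electron microscopy and for alignment by polarized microscopy, because one does not guarantee the other, and then confirm movement by thermal cycling without a load.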